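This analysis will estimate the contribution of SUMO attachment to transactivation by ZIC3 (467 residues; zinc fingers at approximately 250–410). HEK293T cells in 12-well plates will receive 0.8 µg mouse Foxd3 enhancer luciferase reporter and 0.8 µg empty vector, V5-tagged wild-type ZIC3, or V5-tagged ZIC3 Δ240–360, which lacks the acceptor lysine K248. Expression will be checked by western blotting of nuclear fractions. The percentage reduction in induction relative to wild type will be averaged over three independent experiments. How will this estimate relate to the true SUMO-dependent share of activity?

The obvious reading is that removing K248 prevents SUMO attachment, so the percentage of induction lost equals the share that depends on SUMO. That requires the deletion to leave the other functions of ZIC3 intact.

However, residues 240–360 include about 110 of the roughly 160 residues in the zinc finger region, which amounts to most of the DNA-binding domain. The remaining protein is very unlikely to bind the Foxd3 enhancer, and it may also lose partner interactions and efficient nuclear import. Reporter activity should fall to near the empty-vector level whether SUMO contributes a great deal or nothing at all. A normal band in the nuclear fraction would show that the protein is present without showing that it binds DNA, and three experiments would simply reproduce the same bias.

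The calculated reduction will therefore probably approach 100% and overstate the SUMO-dependent share by an unknown amount. It would even conceal an inhibitory effect of SUMO.

The deletion will be replaced with full-length ZIC3 K248R, which removes the acceptor while preserving the fingers. A second mutant, changing the acidic residue of the SUMO motif while retaining K248, will help distinguish loss of SUMO from loss of other lysine modifications. Once reduced conjugation and comparable nuclear expression are confirmed, agreement between these mutants will provide the estimate. The Δ240–360 result can show only that the deleted region is needed for transactivation.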